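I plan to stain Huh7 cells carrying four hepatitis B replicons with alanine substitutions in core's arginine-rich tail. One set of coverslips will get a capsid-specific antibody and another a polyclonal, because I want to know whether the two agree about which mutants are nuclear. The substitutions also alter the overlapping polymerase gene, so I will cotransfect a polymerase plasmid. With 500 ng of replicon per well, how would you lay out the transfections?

Keep the polymerase plasmid under 100 ng, which is one-fifth of your replicon mass. Try 75 ng, and give each construct a sister well with 75 ng of empty vector instead.

It is tempting to add whatever restores the most replication. However, adding polymerase to such mutants in Huh7 reportedly tends to leave fewer cells with mainly nuclear core, and a large dose weakens accumulation more than a small one. Your antibodies could agree perfectly and both understate the phenotype. The low ratio is workable, though not a demonstrated optimum, and some loss may remain, which is why you need the sister wells.

Stain wild type with each antibody too, using the same DNA amounts and fixation time. Its core can be substantially nuclear, particularly early or when expression is low. Score coded coverslips, and confirm similar core levels by Western blot before interpreting any difference.

If 75 ng reduces the nuclear share, go lower. Then compare each mutant only with wild type stained by the same antibody under the same polymerase condition.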